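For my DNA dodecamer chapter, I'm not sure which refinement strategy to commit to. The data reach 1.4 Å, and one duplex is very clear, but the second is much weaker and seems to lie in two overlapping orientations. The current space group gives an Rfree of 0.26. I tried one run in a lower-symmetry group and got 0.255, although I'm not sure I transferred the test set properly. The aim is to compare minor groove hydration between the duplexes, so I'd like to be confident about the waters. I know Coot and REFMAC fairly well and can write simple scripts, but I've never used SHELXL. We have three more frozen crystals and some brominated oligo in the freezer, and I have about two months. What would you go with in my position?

I'd stay with the current space group and REFMAC, and model the second duplex in two orientations. A drop of 0.005 is unconvincing, especially with a doubtful test set. However, waters around overlapping duplexes probably won't support your comparison, so plan the chapter around the clear one.

Spend a few days settling the symmetry first. Check for twinning, translational pseudosymmetry and missed superlattice spots, reprocess in the subgroup, expand the original free flags into it, and refine both models identically. Switch only if the second duplex resolves into one orientation and Rfree clearly improves.

Otherwise, place two copies of the good duplex as alternate conformers, with grouped occupancies starting at 0.5 and base-pair and stacking restraints from LibG. If symmetry relates the orientations, build just one at half occupancy. Try anisotropic B factors on the good duplex, keeping them if Rfree falls. You don't need SHELXL.

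For symmetry-related orientations, you could also try building at full occupancy in a temporary doubled cell where they alternate. Reindex and extend the free flags to unmeasured reflections, so REFMAC fills those from the model and separates the copies. It may not work for half-occupied DNA and adds no observations, so collapse to the true cell and check any waters there.

Book beamtime now for all three crystals, since the disorder may vary and an ordered one could rescue the comparison. Set up brominated drops too, as anomalous peaks collected near 0.92 Å can fix the orientations. Keep the dose low because the bromine is easily lost.

Accept waters with clear omit density and sensible hydrogen bonds, ideally reproduced in another crystal. If the second duplex is still ambiguous after a month, compare the first with published high-resolution dodecamers instead.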